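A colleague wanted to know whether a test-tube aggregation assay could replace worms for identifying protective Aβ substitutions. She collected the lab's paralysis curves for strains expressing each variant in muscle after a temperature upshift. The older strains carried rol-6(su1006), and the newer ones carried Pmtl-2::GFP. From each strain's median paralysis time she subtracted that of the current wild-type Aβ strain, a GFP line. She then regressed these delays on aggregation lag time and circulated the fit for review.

The delays need to be remeasured before the fit can be interpreted. Although rolling looks like a handicap, Rollers succumb to induced Aβ paralysis later than intestinal GFP animals with an identical construct. Using one GFP baseline therefore credits every older variant with extra time that may have nothing to do with its substitution. If those variants also aggregate slowly, this could create a correlation. If they aggregate quickly, it could conceal one.

The essential revision is to give each variant a wild-type Aβ reference with its own marker and the same temperature-sensitive smg-1 background. The Roller reference must express Aβ, since a marker-only animal provides no baseline for Aβ paralysis. She should then proceed as follows.

1. Establish a scoring window for each marker. Transfer synchronized third-stage larvae from 16°C to 25°C and inspect them every two hours, beginning after 12 to 18 hours. Use the early end for GFP lines.
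2. Run each variant beside its reference, with three populations and more than 100 animals in total per genotype, on at least three occasions.
3. Read T50, the time to 50% paralysis, from plots of the fraction not paralyzed. Calculate T50(variant) minus T50(same-marker reference) within each run.
4. Immunoblot samples taken about 24 hours after transfer. Add the monomer and oligomer signals across each lane and normalize to loading to identify lines that merely express less Aβ.
5. Refit the regression using the new differences, showing the two markers with different symbols.
6. Where practical, rebuild the most influential variant with the other marker and check that its effect against the corresponding reference has the same sign.

The two wild-type references will also show her the local Roller-minus-GFP gap, which should be positive. She should not use it to adjust the old points. The effect is documented in few strains, and integration site or copy number may influence its size.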